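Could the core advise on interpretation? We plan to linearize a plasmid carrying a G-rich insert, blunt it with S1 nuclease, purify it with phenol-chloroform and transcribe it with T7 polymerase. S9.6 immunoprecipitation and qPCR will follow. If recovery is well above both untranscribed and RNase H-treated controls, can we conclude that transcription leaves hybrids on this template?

A digest ahead of a capture step raises the question of whether the thing being captured survives. That matters when existing R-loops are trimmed for boundary mapping. There, S1 gives shifted edges and poorer maps, perhaps by damaging hybrids, and the right choice is mung bean nuclease at 5 U per 100 µl overnight at 37 °C.

Such damage requires the enzyme and the R-loop to be in the tube together. Your S1 is extracted before any RNA is made, so it never meets one, and all your samples begin with the same blunted template.

The result you describe would therefore support transcription-dependent hybrids on this plasmid in vitro. Keep the S1 blunting step and run the experiment as written.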